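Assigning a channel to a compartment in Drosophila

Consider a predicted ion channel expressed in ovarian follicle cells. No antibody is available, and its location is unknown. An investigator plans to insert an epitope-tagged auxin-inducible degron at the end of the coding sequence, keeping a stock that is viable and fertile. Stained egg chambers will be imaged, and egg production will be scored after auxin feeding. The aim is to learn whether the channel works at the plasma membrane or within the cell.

Viability and fertility cannot establish that the visible protein is correctly placed. In Toxoplasma, a putative transporter fused to mAID-3HA accumulates transiently near the nucleus and is barely visible at its destination, although the cells have normal growth and shape. The same terminus accepts small epitopes without this shift. A small, correctly delivered pool might sustain growth, but that is unproven, and the cause of the shift is unknown. The evidence is qualitative and concerns a single protein, so a fly channel has to be examined directly.

Begin by making a second knock-in that carries only a small epitope. Stain its ovaries alongside those of degron flies that have received no auxin, and include a marker for the expected destination. Compare egg chambers of the same stage, so that a developmental change is not mistaken for a difference between stocks. Record a long exposure as well as a normal one, since a faint pool is easily missed beside a bright one.

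Where the patterns differ, the small epitope is the better working guide, especially if its location fits the defect caused by depletion. It too modifies the protein, and remaining doubt calls for a tag at another position.

Next, evaluate depletion in its own right. Confirm that untreated animals and their follicle cells grow and look normal, that auxin removes the protein efficiently, that a degron-free copy rescues the defect, and that an independent knockdown reproduces it. Misplacement alone does not disqualify the stock. Any molecular comparison should include parental and degron flies, both with and without auxin, to distinguish stock effects from treatment effects.

When the two stocks agree, report their location as showing no degron-specific shift, although an artefact shared by both is possible. When they disagree, assign the channel provisionally from the small epitope and use the validated degron stock to study its loss.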